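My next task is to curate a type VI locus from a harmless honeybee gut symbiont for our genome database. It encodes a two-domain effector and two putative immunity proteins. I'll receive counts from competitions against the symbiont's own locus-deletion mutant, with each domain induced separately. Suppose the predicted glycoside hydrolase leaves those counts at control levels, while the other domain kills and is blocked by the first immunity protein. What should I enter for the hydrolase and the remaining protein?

I should enter both as unresolved and ask for tests in a second species. Entering "inactive" would assume that the symbiont is vulnerable to its own hydrolase at the delivered dose. An Aeromonas domain breaks that assumption, sparing unprotected kin despite being functional. I don't know whether bee symbionts do likewise, so ours needs checking.

What do I need first? I need evidence that the truncation is secreted, followed by periplasmic expression in something like E. coli, with the secretion domain as a control. If those cells stay healthy, I'll check expression and keep the entry open.

Toxicity would justify new competitions, although it wouldn't promise that delivery kills. Other antibacterial effectors would obscure the result, so we'd find them from wild-type versus secretion-deficient secretomes and delete them, sparing structural and immunity genes. I'd want to see killing lost, then regained with the full effector. We'd then use that attacker, more strongly induced, against the second species carrying neither, either or both immunity genes.

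I'll annotate the pair only if one gene specifically blocks the hydrolase truncation.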